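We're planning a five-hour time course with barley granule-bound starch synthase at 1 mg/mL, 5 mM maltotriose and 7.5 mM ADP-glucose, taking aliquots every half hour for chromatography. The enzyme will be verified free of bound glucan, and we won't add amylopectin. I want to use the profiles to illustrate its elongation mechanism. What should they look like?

Stray primers could give misleading long products, but your glucan check takes care of that.

Bear in mind that over a long reaction the substrate population is replaced by its own descendants. If the catalyst treats those differently, the early pattern won't predict the late one, and no single mechanism need describe the run.

Here, expect an orderly, distributive-looking progression through six glucose units (DP6). Then DP7 builds up, and a low tail emerges almost all at once, reaching about DP20. This is a known peculiarity of the barley enzyme, with no established cause. Early samples would suggest that it always lets go, and late ones could persuade you that it is strongly processive.

The change comes at about DP8, where activity jumps nearly threefold and processivity appears modest. Since faster turnover also makes tails, add a parallel reaction starting from 5 mM DP8, rather than borderline DP7, and sample it closely within the first hour. Measure each length's rate at subsaturating acceptor, and overlay both data sets with the resulting distributive prediction at equal glucose incorporation. Illustrate the short and long chains separately.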